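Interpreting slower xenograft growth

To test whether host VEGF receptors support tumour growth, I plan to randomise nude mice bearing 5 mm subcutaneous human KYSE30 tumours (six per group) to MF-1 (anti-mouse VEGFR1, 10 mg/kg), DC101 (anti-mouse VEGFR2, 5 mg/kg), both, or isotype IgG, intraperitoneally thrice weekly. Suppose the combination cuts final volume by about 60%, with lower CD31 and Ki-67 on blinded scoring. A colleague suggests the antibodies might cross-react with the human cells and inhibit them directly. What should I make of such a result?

I'll follow the antibodies from the syringe onwards. They pass from the peritoneum into the blood and meet mouse VEGFR2, mainly on endothelium, and mouse VEGFR1, on endothelium and myeloid cells. Some is taken up by normal tissues or bound by soluble VEGFR1, but those losses would weaken the effect rather than create one. Human VEGF from the tumour activates mouse receptors, so there is a real tumour-to-host signal to block.

Some antibody then leaks into the tumour and reaches the KYSE30 cells, which is where my colleague's concern applies. To explain a 60% reduction, the antibodies would have to bind the human receptors well enough to block them, and the cells would have to depend heavily on those receptors for growth. MF-1 and DC101 are established mouse-selective reagents, and DC101's failure to recognise human VEGFR2 is why a separate antibody was needed for patients. Even if KYSE30 expresses both receptors, substantial direct inhibition is unlikely.

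Next I follow the effect into the measurements. Could the smaller volume merely reflect less blood and oedema after VEGF blockade? That might contribute a little, but it could hardly account for 60%, and it would not explain lower Ki-67. Reduced proliferation does not itself imply direct action, because cells with a poorer blood supply divide less. Lower CD31 fits that sequence well.

I would therefore read the result as good evidence that host VEGF receptors support growth of these tumours, most likely in large part through angiogenesis, with a possible contribution from VEGFR1-bearing myeloid cells. The single-antibody arms will indicate how much each receptor contributes, though the combination result alone does not establish synergy. Showing unchanged KYSE30 growth with both antibodies in culture would be an easy reassurance for my colleague, but I would proceed with the design as planned.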